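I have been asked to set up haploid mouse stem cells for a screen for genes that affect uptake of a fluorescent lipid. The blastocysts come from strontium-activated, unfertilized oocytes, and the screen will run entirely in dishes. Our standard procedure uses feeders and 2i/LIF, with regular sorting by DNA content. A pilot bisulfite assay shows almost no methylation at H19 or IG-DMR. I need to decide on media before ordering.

Methylation at these two regions is laid down in the male germline, and culture can wear it away. That matters when sperm-derived haploid cells must keep their imprints. For those, I would maintain Src and GSK3 inhibitors with LIF throughout, dropping serum after a passage or two.

My blastocysts, however, come from unfertilized oocytes. They never had paternal marks, so the nearly unmethylated reads are exactly what I should expect. Nothing here needs rescuing. I will order our usual 2i/LIF reagents, keep sorting for haploids and proceed with the screen.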